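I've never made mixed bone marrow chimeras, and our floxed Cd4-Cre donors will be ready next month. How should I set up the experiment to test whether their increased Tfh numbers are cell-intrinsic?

Make 50:50 chimeras and compare genotypes within and between mice.

- Mix CD45.2 floxed Cd4-Cre marrow with CD45.1/2 wild-type marrow. For parallel controls, mix the same wild-type prep with Cre-negative littermate or, ideally, Cre-only marrow.
- Give six to eight sex-matched CD45.1 hosts per group two doses of about 5.5 Gy, three hours apart, confirming the dose with your facility. These markers let you exclude surviving host T cells.
- Inject 5 million T-depleted marrow cells intravenously, and give antibiotic water for two to three weeks.
- Bleed at eight weeks, immunize with NP-OVA in alum, and analyze eight days later.

Normalize the mutant to wild-type ratio in CXCR5-high, PD-1-high, Foxp3-negative cells to that in naive CD4 cells. Enrichment beyond control chimeras shows a competitive advantage, but could reflect suppressed wild-type partners. So also compare each donor's Tfh frequency, among its own CD4 cells, with its counterpart in control chimeras. A rise only in mutants supports an intrinsic increase, a wild-type fall suggests competition, and a rise in both suggests an extrinsic effect.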